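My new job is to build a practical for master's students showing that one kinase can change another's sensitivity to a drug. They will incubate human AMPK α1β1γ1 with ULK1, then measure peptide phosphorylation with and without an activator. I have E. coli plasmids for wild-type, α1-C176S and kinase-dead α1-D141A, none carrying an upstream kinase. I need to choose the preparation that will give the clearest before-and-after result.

Wild-type is tempting, but it makes a poor starting point. It autophosphorylates β1-Ser108 in bacteria, so half or more may already carry the phosphate that stabilises the drug pocket. ULK1 would have much less to add. D141A avoids that, but cannot report activation. C176S should arrive without detectable pSer108 and still be regulated, with no phosphatase step needed. That is my choice.

First I will check the construct's numbering: the substitution belongs two residues after the threonine conventionally called Thr172. I will stay with β1, because ULK1 is not known to phosphorylate this site in β2.

Support for the mutant's behaviour is thin, and wild-type occupancy may depend on my cultures. I will therefore blot both untreated proteins at equal loading. I expect matching total α1 and β1, no pThr172, and pSer108 only in wild-type. CaMKK2-treated wild-type will show that the antibodies work.

Next comes function. A weak response to A-769662 alone would not mean misfolding. The useful test is A-769662 plus AMP, which should activate the mutant synergistically. After CaMKK2 treatment, each should work separately.

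For the class experiment, I will incubate untreated C176S with ULK1 and MgATP, trying 30 minutes first, beside a tube lacking ULK1. I must see pSer108 appear without pThr172. Then I will compare activation in the two samples using 20 μM A-769662 or 10 mM salicylate. ULK1 has other targets on AMPK, so I also need C176S carrying β1-S108A, which should lose any gain that depends on Ser108.

If students also compare mutant with wild-type, they will need matched stocks. I can dephosphorylate both, or treat both with CaMKK2 and MgATP until both sites plateau. I will seek mass spectrometry confirmation, because changing a residue so near Thr172 could alter antibody binding.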